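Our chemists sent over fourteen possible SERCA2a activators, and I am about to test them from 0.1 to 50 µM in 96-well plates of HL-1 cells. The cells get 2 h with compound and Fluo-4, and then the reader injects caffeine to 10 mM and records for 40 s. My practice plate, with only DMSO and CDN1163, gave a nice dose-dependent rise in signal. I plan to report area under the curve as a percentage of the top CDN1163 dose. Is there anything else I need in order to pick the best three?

I would change both the readout and the denominator. Use peak amplitude relative to DMSO, and measure decay separately.

Under these conditions CDN1163 raises the peak, but it can also lengthen half-decay with dose, from a few seconds to most of a minute. Caffeine keeps RyR2 open, so the falling phase mostly reports extrusion by the Na⁺/Ca²⁺ exchanger (NCX). Other SERCA activators can raise the peak without that tail, which points to a separate effect on clearance. The tail inflates area and may add an unknown amount to the peak, so a clean compound could look feeble on your scale.

1. Record 10 s of baseline, then read at least every 2 s with caffeine left in. Your 40 s window may be too short. Allow two to three minutes, and check that length with your top CDN1163 dose.
2. Take ΔF = peak − baseline, and score each well as 100 × ΔF / mean DMSO ΔF on that plate. Around 150% can be a useful effect.
3. In every well, time the fall from the peak to baseline + ΔF/2. If the trace never gets there, report a lower bound.
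4. Keep the CDN1163 series to confirm that each plate responds with rising amplitude.
5. Plot amplitude and half-decay against dose, and flag markedly slowed doses as confounded. Start at twice the DMSO half-decay. That cutoff is unvalidated, so adjust it to your replicate scatter.
6. Choose your three by maximal amplitude and EC₅₀ at unflagged doses. List bell-shaped curves separately, and omit EC₅₀ where there is no plateau.

Confirm them by measuring thapsigargin-sensitive activity in an NADH-coupled ATPase assay on cardiac microsomes, where the order may change.

The evidence for the slowing covers a narrow set of conditions, so look at your practice traces to see how large it is for you. Claiming NCX inhibition would take a direct measurement.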